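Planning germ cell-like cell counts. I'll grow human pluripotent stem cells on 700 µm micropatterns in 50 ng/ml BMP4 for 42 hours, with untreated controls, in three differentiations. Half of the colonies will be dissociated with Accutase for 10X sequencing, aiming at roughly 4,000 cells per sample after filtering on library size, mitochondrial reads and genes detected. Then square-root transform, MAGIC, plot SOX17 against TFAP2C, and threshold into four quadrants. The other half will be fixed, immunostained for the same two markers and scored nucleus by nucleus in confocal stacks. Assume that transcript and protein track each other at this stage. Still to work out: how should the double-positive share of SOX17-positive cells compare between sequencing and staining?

Let's write down the quantity: double positives divided by all SOX17-positive cells. Germ cell-like cells supply the numerator, while any SOX17-only endoderm adds to the denominator. Amnion-like cells with TFAP2C alone should enter neither.

Suppose we got the ratio wrong although the untreated controls were clean. We'd suspect MAGIC, because those controls can't reveal smoothing between populations that only appear with BMP4. It could lend TFAP2C to endoderm or SOX17 to amnion-like cells. But it chooses neighbours across the whole transcriptome, and these lineages differ in many genes. If roughly 5–10% of our cells are SOX17-positive, we have 200–400, enough for most to borrow from their own kind. A very small endoderm group or transitional cells could be blurred, but misassigning a few shifts the ratio only modestly. Raw counts would be worse, since dropout turns true double positives into singles. We can check that the quadrants follow the clusters and hold with lighter smoothing.

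We might also lose cells selectively during dissociation or filtering. Losing other lineages cancels from this ratio, so we'd need unequal recovery of the two SOX17 populations. Even a twofold bias would move an illustrative 80% only to about 67% or 89%, and we have no particular reason to expect that much.

So, with transcript and protein tracking, we should expect sequencing and staining to give about the same double-positive share, probably a majority of SOX17-positive cells. We'd allow roughly ten percentage points for thresholds and sampling, and let the staining serve as the independent check.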